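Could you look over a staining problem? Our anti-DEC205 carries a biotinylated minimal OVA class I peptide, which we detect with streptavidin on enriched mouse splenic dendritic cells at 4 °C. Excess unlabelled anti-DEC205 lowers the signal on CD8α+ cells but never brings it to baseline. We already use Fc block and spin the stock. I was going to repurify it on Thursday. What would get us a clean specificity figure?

Before repurifying, try competing with the peptide. This epitope can hold the conjugate on dendritic cells in the cold, and neither Fc block nor removing aggregates would stop that.

Couple an isotype to a similar peptide load. Titrate both conjugates and cargo-free antibody from 0.3 to 120 nM, using an anti-immunoglobulin secondary for that comparison, and pick a dose below saturation.

Give cells 15 minutes with 15 µM free peptide, 100 µg/ml unlabelled anti-DEC205, both or neither, then stain. The competitor peptide must be unbiotinylated, or streptavidin will detect it. For CD8α+ and CD8α− cells separately, divide the drop in median fluorescence by the unblocked signal above background.

If free peptide strips most of the isotype signal and part of the targeted signal, change the construct. A longer peptide should help, though genetically fused full-length OVA is preferable. Your figure should then show full receptor blockade and an isotype conjugate near baseline.

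Evidence on the size of this effect is thin, so repeat the measurement. Any delivery claim also needs uptake and priming in vivo against the matched isotype.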